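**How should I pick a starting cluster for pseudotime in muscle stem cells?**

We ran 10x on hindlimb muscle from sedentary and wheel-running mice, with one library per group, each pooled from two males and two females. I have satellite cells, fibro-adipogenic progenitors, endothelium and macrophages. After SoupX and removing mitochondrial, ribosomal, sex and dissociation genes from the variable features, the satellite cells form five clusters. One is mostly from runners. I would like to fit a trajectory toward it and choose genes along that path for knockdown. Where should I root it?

**Accepted answer**

Root it in the quiescent cells, with high Pax7 and Calcr, but first establish that the destination is real. Your runners are also a separate library, and pseudotime will readily order cells along a technical difference. Cmss1 and Cdk8 can climb in all cell types of one mouse library, survive ambient correction, and slip past your filters onto your knockdown list.

1. Add Cmss1, Cdk8, Gm42418 and Malat1 to `exclude`, checking their names in your annotation. If the mice overexpress a transgene, consider it and its pseudogenes too.

2. Return to the full object for the most useful check. Compare runners with sedentary mice within each of your four cell types, and collect genes that change more than twofold in the same direction every time.

3. Read that list. A few unrelated genes moving in macrophages, vessels and satellite cells alike suggest an artifact, so save those as `flagged`. Keep recognizable programs, such as interferon signaling.

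4. Run this on the satellite cells before scaling and PCA. It preserves the counts.

```r
sat <- FindVariableFeatures(sat, nfeatures = 3000)
VariableFeatures(sat) <- head(
  setdiff(VariableFeatures(sat), c(exclude, flagged)), 2000)
```

5. Compare loadings, markers and each cluster's library mix with and without the exclusions. The named genes are known from observation and do not affect every dataset, so this shows whether they matter in yours.

6. Use Xist and Y-linked counts to confirm that the runner cluster includes both sexes. If it holds only one, with Cdkn1a and Fkbp5 also raised in another cell type, you may be seeing one stressed mouse. Consider dropping those cells, and disclose it if you do.

If the cluster survives with sensible markers, fit the trajectory on the new PCA and keep the suspects off your shortlist. Exercise can affect many cell types at once, so only replicate libraries can firmly attribute the state to running.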